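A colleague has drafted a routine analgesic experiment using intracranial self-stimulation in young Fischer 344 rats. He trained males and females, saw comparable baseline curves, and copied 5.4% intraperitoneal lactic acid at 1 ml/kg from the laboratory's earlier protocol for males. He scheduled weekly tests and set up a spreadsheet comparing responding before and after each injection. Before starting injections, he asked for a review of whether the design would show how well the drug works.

The essential correction is to keep 5.4% away from the females. In this strain, about 1.8% can lower their maximal rate as much as 5.4% does in males, despite comparable baselines. A single 5.4% injection can almost eliminate female responding and leave it below baseline two weeks later. That risks lasting harm and would invalidate the following weekly tests.

Switching everyone to 1.8% creates another problem. Males would face a mild challenge, so a weak analgesic could appear to work only in them. Each sex needs its own calibration, and the protocol should read as follows.

1. Fit sigmoid frequency-rate curves for maximal rate (Rmax) and the frequency supporting half of it (EF50). Begin once both remain within 15% of their means over five sessions.
2. Work upward from dilute acid in a few animals of each sex, anticipating moderate to severe depression around 1.8% in females and 5.4% in males.
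3. Score each session as pre-injection minus post-injection Rmax, and post-injection minus pre-injection log EF50. Positive scores indicate depression. Keep both, since females can lose Rmax with EF50 unchanged.
4. Adopt the pair of concentrations that reduces Rmax partially and about equally.
5. Retest a rat only when it regains its original baseline. The current spreadsheet would treat a persistently low starting rate as normal.
6. Counterbalance treatment order, and verify reversibility with subcutaneous ketoprofen at 3 mg/kg, 30 minutes before acid. Look mainly for restored Rmax.
7. Analyze each sex on its own and state the concentration beside every efficacy estimate, because sex and concentration now vary together.

These concentrations have narrow support, findings elsewhere are mixed, and the prolonged depression is poorly characterized. He should check the ratio in his own pilot, repeat that check if strain or age changes, and avoid describing matched responding as equal pain or inflammation.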